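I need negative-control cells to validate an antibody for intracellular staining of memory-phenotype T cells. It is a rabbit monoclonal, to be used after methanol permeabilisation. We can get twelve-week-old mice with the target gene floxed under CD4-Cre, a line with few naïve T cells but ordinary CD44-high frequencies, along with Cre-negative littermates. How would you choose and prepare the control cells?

Your blank would come from whatever remains of a depleted population. If removing a gene makes cells dwindle, any that accidentally keep it gain both an advantage and room to divide. The remainder can end up consisting mostly of those exceptions.

CD4-Cre misses under 1% of thymocytes, but in a mouse short of T cells these can expand, turn CD44-high and fill a subset. That can happen by twelve weeks, with frequencies looking normal. Your supposed negatives would then contain the protein, and you might reject a good antibody as nonspecific.

Choose the control by its DNA. Before fixing, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both the CD4 and CD8 lineages. Split each fraction between staining and a genomic PCR that distinguishes floxed from deleted alleles, with littermate cells alongside. Accept as a negative only a fraction that itself gives just the deleted band, even if that means settling for naïve cells. If the CD44-high fractions retain the gene, staining there is no evidence against your antibody. Those cells have replaced failing mutants, and should not be described as knockout memory cells.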